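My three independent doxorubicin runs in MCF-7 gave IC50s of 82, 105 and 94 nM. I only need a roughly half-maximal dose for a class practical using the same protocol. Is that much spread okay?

Yes, that's very good agreement. Your runs average 94 nM with a CV of about 12%, and independent IC50s commonly differ by up to twofold. Use 100 nM, which makes the dilutions easy and should give close to half-maximal inhibition.

Keep the seeding density and exposure time the same, include vehicle and cell-free wells, and give everyone aliquots from one stock, protected from light. Expect the students' results to scatter more than yours.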